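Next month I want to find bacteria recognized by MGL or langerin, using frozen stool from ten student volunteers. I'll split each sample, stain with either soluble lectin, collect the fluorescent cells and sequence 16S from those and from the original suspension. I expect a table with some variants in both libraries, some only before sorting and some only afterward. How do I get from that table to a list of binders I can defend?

My instinct is to delete whatever is missing from the original suspension, but that would lose leads. With these two lectins, some variants seen only after sorting recur across donors, and strains matching them can bind specifically even when their names suggest contamination.

First, I'll calculate enrichment only where I have a measured input abundance. Adding a pseudocount for the rest would just mean choosing my own denominator.

Second, I'll make an unscored list of the remaining variants that recur in positive fractions across volunteers. An odd habitat won't disqualify anything. I don't know whether selection brings rare binding cells into view or whether stray material enters the sorts and happens to match binders.

Third, I'll collect equal numbers of events from the positive and negative gates of one stained sample and sequence both. I'll also sequence a blank that goes through staining and sorting without stool. Variants concentrated on the positive side get priority. If the two sides look alike, recurrence tells me nothing about binding. Anything in the blank points to an outside source, though the organism might still bind.

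Fourth, I'll obtain pure cultures of all species matching each chosen variant. Picking just one could give me the non-binder when another match binds.

Fifth, I'll stain in buffer with 2 mM CaCl₂, at 25 µg/mL lectin and over 0–50 µg/mL, and read the cells on the cytometer. MGL staining must be blocked by 100 mM GalNAc, and langerin staining by 20 µg/mL mannan. Each must also be blocked by 10 mM EGTA in its own tube.

Finally, I need to word this properly. A positive culture doesn't show that the species was in my sort or lives in a volunteer. A negative one doesn't settle what the sorted cells did, since glycans can change with strain and growth conditions. I'll write one table for detected variants and another for tested strains, and reserve the word "binder" for strains passing both blocks.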